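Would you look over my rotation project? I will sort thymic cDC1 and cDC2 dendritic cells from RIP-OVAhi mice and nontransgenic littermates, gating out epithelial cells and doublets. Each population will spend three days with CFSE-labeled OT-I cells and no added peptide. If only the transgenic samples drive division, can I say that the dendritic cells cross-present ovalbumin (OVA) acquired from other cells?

Yes. That inference runs into trouble when the dendritic cells carry Ova transcripts and so might be supplying their own antigen. This is the difficulty with RIP-mOVA, where ordinary RT-qPCR gives signal across several medullary antigen-presenting subsets. Your mice are RIP-OVAhi, in which the same assay detects Ova only in mature, MHC-II-high medullary epithelial cells. Their dendritic cells lack detectable transcript, so the usual reading applies, and strand-specific testing is unnecessary.

Plate matched numbers of viable cDC1 and cDC2 with a fixed number of OT-I cells. Include T cells alone to set the undivided gate, and separate peptide-pulsed wells to show that each preparation can stimulate. After three days, compare CFSE dilution with that in the corresponding littermate wells. You can expect both subsets from the transgenic mice to drive proliferation.

When writing up, mention that this line's OVA is secreted and that the assay shows acquisition without identifying the supplying cell. Go ahead with your design, and interpret division above the littermate background as cross-presentation of acquired OVA.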